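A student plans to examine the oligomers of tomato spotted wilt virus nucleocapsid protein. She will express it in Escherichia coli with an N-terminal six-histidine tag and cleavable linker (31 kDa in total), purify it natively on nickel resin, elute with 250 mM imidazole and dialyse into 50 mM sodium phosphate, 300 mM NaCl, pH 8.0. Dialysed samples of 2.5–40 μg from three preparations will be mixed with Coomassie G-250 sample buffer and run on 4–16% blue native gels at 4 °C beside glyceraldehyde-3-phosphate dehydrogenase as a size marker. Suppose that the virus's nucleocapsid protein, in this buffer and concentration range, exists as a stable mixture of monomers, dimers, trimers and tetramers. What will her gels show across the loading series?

A newly made nucleocapsid subunit folds in the bacterium and meets its partners while carrying a short, flexible tag. That tag could matter, because these proteins use terminal arms to grip their neighbours. To change the pattern, however, it would have to block an arm or create a contact strong enough to survive electrophoresis. A linker usually leaves room for assembly, and histidines are mostly uncharged at pH 8. Bridging by leached nickel is possible, but imidazole competes for the metal and dialysis removes much of it. A small change in proportions is more plausible than a different set of species, and cleaving the tag would check this.

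The subunit also meets bacterial RNA, and some may accompany it through purification. Complexes on long RNA would appear as a smear or as material near the well. They would have to capture nearly all the protein to hide the ladder, so weaker bands are the likelier cost. An A260/A280 ratio well above 0.6 would flag carryover.

After elution, the protein spends hours dialysing into the very buffer in which its oligomers are stipulated to be stable. Its sharpest change comes at loading, when Coomassie coats it with negative charge and the salt migrates away. Fragile complexes can separate during the following hours, but the cold, the absence of SDS and the stated stability all favour survival. The oligomers should therefore reach their final positions largely intact.

Her gels should show a ladder of four bands at nominally 31, 62, 93 and 124 kDa in all three preparations. The tetramer should run near or somewhat ahead of intact glyceraldehyde-3-phosphate dehydrogenase, about 145 kDa, although native sizing is approximate. From 2.5 to 40 μg, the bands should darken while keeping similar positions and proportions. Minor species may be faint at the lowest load and bands may broaden at the highest, but no systematic shift towards larger oligomers is expected.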